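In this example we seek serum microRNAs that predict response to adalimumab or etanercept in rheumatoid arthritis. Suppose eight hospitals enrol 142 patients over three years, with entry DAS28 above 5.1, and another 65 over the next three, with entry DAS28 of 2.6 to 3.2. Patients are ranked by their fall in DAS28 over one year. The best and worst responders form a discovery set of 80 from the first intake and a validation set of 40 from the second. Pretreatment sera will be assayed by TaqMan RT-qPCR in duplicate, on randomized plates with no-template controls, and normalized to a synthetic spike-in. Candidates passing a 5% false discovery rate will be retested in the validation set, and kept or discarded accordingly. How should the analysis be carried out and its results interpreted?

Before trusting the keep-or-discard step, consider what a fall in DAS28 means in each intake. It was designed to measure response in active disease, and it relies on patients having room to improve. Your first intake can fall by three or four points. Your second already has low disease activity, and can typically fall by only about a point. Measurement error is roughly 0.6, and a clear response conventionally exceeds 1.2.

That difference is large enough to change the outcome being tested. The discovery extremes can separate real responders from nonresponders, whereas the validation extremes will largely reflect fluctuation, flares and patient-reported symptoms. Someone held at 2.8 by an effective drug could rank as a poor responder. With only 40 patients, a true predictor will probably fail, and adjusting for baseline cannot restore the missing range.

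Your spike-in corrects for extraction and amplification, but not for haemolysis or storage. This matters less if samples were handled alike within each intake, though haemolysis is worth checking.

Analyse the intakes separately, modelling one-year DAS28 against each microRNA with adjustment for baseline DAS28, drug and hospital, and keep the 5% false discovery rate for discovery. Do not discard candidates for failing in the second intake, which is only an exploratory test in low-activity disease. Validate in independent patients entering above 5.1. If none are available, randomly reserve part of the 142 before selecting extremes or assaying, accepting lower power. Until then, report the candidates as unvalidated.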